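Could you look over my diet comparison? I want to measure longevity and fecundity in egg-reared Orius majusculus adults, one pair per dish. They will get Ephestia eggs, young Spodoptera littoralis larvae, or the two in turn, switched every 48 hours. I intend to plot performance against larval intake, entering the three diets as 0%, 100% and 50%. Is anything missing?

That 50% needs measuring. Between egg meals, these adults remove roughly a third as many larvae per period as they do on larvae alone, so removal falls by far more than half.

Offer equal surpluses, count the survivors, subtract losses in bug-free dishes, and calculate removal per living adult per larval period. Retain larvae alone as your worst case. Add eggs alternating with no prey, starting half the pairs on each phase, to see whether larvae improve performance at all. Then plot longevity and fecundity against total counted removal.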